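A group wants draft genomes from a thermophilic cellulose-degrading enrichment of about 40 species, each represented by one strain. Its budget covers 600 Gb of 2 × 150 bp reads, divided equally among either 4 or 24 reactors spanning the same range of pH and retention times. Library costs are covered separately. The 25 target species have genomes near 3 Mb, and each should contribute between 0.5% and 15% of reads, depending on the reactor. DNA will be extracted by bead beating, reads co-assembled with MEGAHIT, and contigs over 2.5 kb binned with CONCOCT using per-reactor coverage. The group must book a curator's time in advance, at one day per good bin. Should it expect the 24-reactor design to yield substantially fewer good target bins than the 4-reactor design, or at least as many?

The natural worry is that 24 reactors spread the reads too thinly, so let's test the rarest target. Each reactor gets 25 Gb, and 0.5% of that is 125 Mb, or about 42-fold coverage of a 3 Mb genome. With four reactors we would have 250-fold. Even at the lower depth, a 2.5 kb contig collects about 700 reads per reactor, which is ample for estimating its coverage.

Assembly, meanwhile, uses the pooled 600 Gb in either design, giving every target at least 1,000-fold coverage. Such extreme depth can burden MEGAHIT with recurring sequencing errors and fragment abundant genomes, but both designs carry that risk. Pooling more reactors could hurt if it brought in more closely related strains, but we have one strain per species and the same range of conditions. Bead beating may recover some species better than others, yet that bias is also shared, and it moves all the contigs of a genome together.

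What does change is the information available to CONCOCT, which groups contigs by composition and by how their coverage rises and falls across samples. With four reactors, two species of similar composition can have similar profiles by chance. With 24, we have many more opportunities to see them diverge. The extra reactors would add little if the communities were all alike, but abundances here are expected to vary with the reactor, and even partly redundant samples don't erase a distinction.

Could the extra detail split genomes instead? Differences in growth rate can alter coverage between the replication origin and terminus, and repeats or plasmids can stray from their hosts. That could affect an occasional bin, but replication gradients are typically around twofold or less, against abundances spanning up to thirtyfold. It gives us no good reason to predict a substantial net loss.

We should therefore expect at least as many good target bins from 24 reactors. I'm fairly confident of that, though less sure of an actual gain, since four might already resolve much of so simple a community. The group should choose 24 and book about 25 curator days.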